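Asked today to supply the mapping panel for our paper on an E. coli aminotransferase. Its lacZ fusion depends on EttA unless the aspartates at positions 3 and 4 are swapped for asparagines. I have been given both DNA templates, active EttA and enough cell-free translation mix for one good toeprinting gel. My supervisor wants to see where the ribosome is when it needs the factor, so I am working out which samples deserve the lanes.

I cannot count on a band for EttA to clear, since unassisted ribosomes may abandon the message at those aspartates. I will therefore obtain ATPase-deficient EttA-EQ2, which can lock them in place. Both templates get three treatments: buffer, 5 µM active EttA and 5 µM EQ2. Some trapping at the start codon is expected and need not prevent capture further along. I am looking for an internal EQ2 toeprint that the asparagine swap abolishes. That would point to the site even with an empty buffer lane, though it would not prove drop-off.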